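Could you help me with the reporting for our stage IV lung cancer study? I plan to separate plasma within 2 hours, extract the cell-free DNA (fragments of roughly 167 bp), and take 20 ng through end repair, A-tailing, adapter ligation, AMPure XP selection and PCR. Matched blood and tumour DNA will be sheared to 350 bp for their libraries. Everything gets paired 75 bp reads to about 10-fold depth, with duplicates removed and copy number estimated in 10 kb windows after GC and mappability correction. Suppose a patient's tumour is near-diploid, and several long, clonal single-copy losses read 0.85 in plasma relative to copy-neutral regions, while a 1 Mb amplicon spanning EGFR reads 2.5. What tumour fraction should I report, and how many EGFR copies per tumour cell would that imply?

Report a tumour fraction of about 30% and roughly 12 EGFR copies per tumour cell.

With tumour fraction f, a clonal single-copy loss in a diploid background reads 1 − f/2. A ratio of 0.85 therefore gives f = 0.30. For an amplicon with C copies, the ratio is (1 − f) + fC/2, so 2.5 = 0.70 + 0.15C and C = 12. That is total copy number, about ten more than normal, averaged over the tumour cells shedding DNA.

Could cutting between nucleosomes leave gaps that distort these ratios? It makes coverage uneven mainly over a few hundred bases, whereas each 10 kb window spans roughly 50 nucleosomes. Hiding an alteration this large would require long stretches to vanish, and the amplicon alone averages 100 windows, with your losses covering more. The local pattern therefore averages out. At 10-fold depth you will also have roughly 700 fragments per window, giving about 4% counting noise in each and far less across a segment, which is ample for both estimates.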